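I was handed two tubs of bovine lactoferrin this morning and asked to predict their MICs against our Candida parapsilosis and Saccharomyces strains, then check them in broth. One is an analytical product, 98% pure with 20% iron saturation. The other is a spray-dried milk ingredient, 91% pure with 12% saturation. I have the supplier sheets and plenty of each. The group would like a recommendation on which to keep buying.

My first instinct is to multiply purity by empty sites, giving 0.78 and 0.80, and predict a tie. But that overlooks fragments, which can be much more antifungal than their parent. If only the milk ingredient is rich in them, it could be 8 to 16 times stronger, and stripping the analytical product probably won't close the gap.

So I need gels before predictions. I'll load 2 and 100 μg, inspect the heavy lanes around 15, 20–30 and 50–60 kDa, and confirm by MALDI-TOF.

Each tub then supplies an untreated portion, a stripped portion (dialysed for a day in pH 3 citrate and a day in water) and a loaded portion (ferric nitrilotriacetate, two irons per protein, then dialysis). I'll recheck protein, get iron by ICP-MS and plate everything together up to 1,024 μg/ml. Comparing stripped portions tests source, while comparing within a tub tests iron. I won't trust one-well differences.

Even if activity survives dialysis and disappears with iron, fragments remain plausible, since they may be retained and loading may curb peptide release. Their role is still unproven, so I could check by digesting intact material.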